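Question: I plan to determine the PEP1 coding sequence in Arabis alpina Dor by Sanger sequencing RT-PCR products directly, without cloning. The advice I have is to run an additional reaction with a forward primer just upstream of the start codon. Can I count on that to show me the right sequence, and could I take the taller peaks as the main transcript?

Answer: Use the additional reaction, but do not count on it to identify the main transcript. Changing the forward primer is known to reverse which form dominates at this locus, so comparing primers can expose a sequence you would otherwise miss. The position beside the start codon is simply the first to try, because both transcripts probably include it. It is not proven to amplify them evenly.

Dor's two forms come from tandem copies of exon 1. The skew is already in the PCR product, so skipping cloning does not remove it, and peak heights describe only that product.

Keep the cDNA and reverse primer constant, run the forward primers in separate tubes, and read backwards from a shared exon through the first codons. Clone both products to resolve differing bases or mixed peaks, retaining rare inserts. If only one form appears, try another forward primer, since Dor has two. For proportions, one option is 5′ RACE on each tissue separately. Match the forms to the genomic locus, including about 10 kb upstream, and report both.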